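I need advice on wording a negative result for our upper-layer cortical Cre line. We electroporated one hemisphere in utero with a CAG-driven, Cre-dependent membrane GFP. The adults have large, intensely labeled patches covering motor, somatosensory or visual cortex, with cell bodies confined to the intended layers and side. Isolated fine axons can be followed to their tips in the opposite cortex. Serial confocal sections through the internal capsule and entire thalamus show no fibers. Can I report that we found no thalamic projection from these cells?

Yes, you can report that. An empty pathway is misleading when it comes from a relatively weak reporter cross, which can reveal bundles yet miss scattered axons, and which labels both sides of the brain. In that case you would need strong, one-sided viral labeling.

Your electroporation already supplies a strong membrane label in a single hemisphere. It resolves individual fine axons far from their cell bodies, which is the sensitivity this question requires. You have also covered several source areas with large patches and searched the target along with the route to it.

Go ahead with the ordinary write-up. List each animal's labeled area and patch size, and give the section spacing and imaging settings. Show the thalamus beside a field of isolated cortical axons acquired with the same settings. Then write, "We detected no thalamic projection from the labeled neurons in motor, somatosensory or visual cortex." Keep the statement tied to the cells you electroporated. You do not need to repeat the work with a virus to support that sentence.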